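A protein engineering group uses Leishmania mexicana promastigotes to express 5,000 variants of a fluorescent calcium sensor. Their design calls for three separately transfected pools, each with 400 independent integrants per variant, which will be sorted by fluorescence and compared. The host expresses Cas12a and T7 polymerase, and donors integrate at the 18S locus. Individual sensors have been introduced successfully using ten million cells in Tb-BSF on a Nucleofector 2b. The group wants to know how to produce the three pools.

Question 1. Why not simply repeat the transfection that already works?

The pools need 3 × 5,000 × 400, or six million, transfectants. Even with the site cut by Cas12a, Tb-BSF yields only several thousand per routine pulse, so the group would face about a thousand pulses.

Question 2. What should they change?

They should keep the cutting, switch to the Lonza Basic Parasite Nucleofector kit for roughly 20-fold higher efficiency, and load tenfold more cells. Each kit cuvette takes 10⁸ washed cells in 100 µL of kit reagent, plus 10 µg of linearized donor and 10 µg of 18S crRNA template in 20 µL of water. One X-001 pulse should transform about 1%, so each pool needs two cuvettes. Ordering twelve allows for a pilot and shortfalls.

Question 3. How will they know that it worked?

Support for this rate is limited, so they should plate limiting dilutions from the pilot and each pool before appreciable growth. Efficiency is −ln(fraction of empty wells) divided by input cells per well. They should recalculate the cuvettes from it and check representation by sequencing against the plasmid library.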